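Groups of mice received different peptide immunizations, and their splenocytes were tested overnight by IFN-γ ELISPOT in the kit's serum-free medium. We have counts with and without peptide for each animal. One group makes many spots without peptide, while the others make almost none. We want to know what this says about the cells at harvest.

A no-peptide well holds cells and medium, so its spots combine secretion carried over from the mouse with secretion the medium provokes. Serum-free formulas can contain proteins, and one immunogen may prime cells that respond to them. Clean neighboring groups therefore exclude nothing.

To separate the contributions, hold the cells fixed and vary the medium. Test every animal, with and without peptide, in kit medium and protein-free base RPMI, which supports assays up to 24 hours. If RPMI removes the background while peptide-minus-background counts survive, use it for all groups. Background in both media makes in vivo activation more plausible, though unproven.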